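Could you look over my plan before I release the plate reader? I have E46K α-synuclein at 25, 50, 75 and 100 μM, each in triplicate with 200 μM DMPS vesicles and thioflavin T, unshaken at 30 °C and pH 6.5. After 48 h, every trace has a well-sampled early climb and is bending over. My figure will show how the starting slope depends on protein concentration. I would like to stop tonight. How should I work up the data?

Go ahead and stop tonight. E46K can climb again hundreds of hours later, so comparing its eventual brightness with other variants would take 400–600 h. Your figure uses starting slopes, which you have already captured and which later events cannot change. Subtract a vesicle-and-dye blank, discard readings affected by warming, and fit a line to each well's earliest straight climb, choosing windows consistently. Check the residuals for bending. Then plot mean slope and standard deviation against concentration, in fluorescence units per hour, and give the fitting windows in your legend.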